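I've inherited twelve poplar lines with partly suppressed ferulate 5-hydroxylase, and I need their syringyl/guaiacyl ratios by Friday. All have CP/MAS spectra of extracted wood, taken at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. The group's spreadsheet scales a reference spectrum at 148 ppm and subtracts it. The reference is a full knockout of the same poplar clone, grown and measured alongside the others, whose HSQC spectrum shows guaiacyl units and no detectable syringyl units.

I should keep the spreadsheet and subtract as usual. Subtraction causes trouble when softwood stands in for hardwood guaiacyl (G) lignin. Softwood has its own shoulder near 153 ppm, which probably removes real syringyl (S) signal and leaves ratios about half as large as they should be. With a pine reference, I would switch to fitting peaks at 153, 148.5 and 146.5 ppm, varying only their amplitudes between samples.

My reference, though, is G-only wood from the same clone. Whatever it contributes at 153 ppm comes from poplar G lignin, which is exactly what I want to remove. There is no softwood mismatch to avoid, so my plan is straightforward.

1. I'll give every spectrum the same chemical shift referencing, line broadening and baseline treatment, and check the phasing, because small mismatches create false difference peaks.
2. I'll scale the knockout spectrum to each line's 148 ppm shoulder.
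3. I'll subtract it and integrate the remaining 153 ppm band, which represents S carbons 3 and 5.
4. I'll integrate the scaled knockout over the band from G carbons 3 and 4, keeping the limits identical throughout.
5. I'll divide the first area by the second. Each counts two carbons per unit, and similar cross-polarization efficiency is reasonable under these conditions, so the quotient is S/G.
6. I'll nudge the scale factor across the range that still matches the shoulder and note how far each ratio moves.

Before sending the table, I'll look through the difference spectra for negative dips or lopsided features that would reveal poor scaling or alignment. Labs have had mixed results extracting S/G from solid-state spectra, so I'll also ask for HSQC on a high, a middle and a low line. Agreement would be supportive rather than conclusive, since HSQC is only semi-quantitative.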